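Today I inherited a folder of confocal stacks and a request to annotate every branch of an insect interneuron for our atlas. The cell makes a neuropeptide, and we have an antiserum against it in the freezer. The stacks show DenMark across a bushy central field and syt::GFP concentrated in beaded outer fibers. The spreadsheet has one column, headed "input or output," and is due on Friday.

A quick entry of "input" for the central field could erase real output synapses from the atlas. I would be trusting missing syt::GFP, yet in a cell like this it may travel mainly with dense-core peptide vesicles. Clear vesicles holding a classical transmitter could sit somewhere else entirely. Do the beaded fibers reassure me? They should not, since they may demonstrate detection of the peptide pool alone.

So I need that antiserum and an nsyb::GFP cross, plus single-cell membrane clones to establish who owns each branch. I will ask whether syt::GFP shadows the peptide and whether nsyb::GFP reaches the central field without it. That pattern would suggest mixed synaptic traffic. If only DenMark appears there, I can enter input.

The reporters' behavior is inferred from one class of neuron, so I will request serial immunogold electron microscopy for any disputed field. I want to see grouped clear vesicles or a dense bar apposed to a postsynaptic thickening.

Friday's sheet gets three columns: input, synaptic output and peptide release. Central synaptic output stays "unresolved."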